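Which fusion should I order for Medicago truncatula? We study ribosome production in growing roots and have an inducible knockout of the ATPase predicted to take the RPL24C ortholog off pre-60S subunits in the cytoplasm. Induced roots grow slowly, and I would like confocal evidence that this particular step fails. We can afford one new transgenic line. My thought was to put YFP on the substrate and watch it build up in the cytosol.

Spend the money on the NOG1 ortholog with YFP at its N terminus. Your idea works in yeast and human cells, but Arabidopsis RPL24C-YFP fills the cytosol even in healthy roots and loses intensity there when release stops. More of the protein can be stuck on ribosomes while less is present overall, and a confocal reports only the overall amount.

Arabidopsis YFP-NOG1-1 is nucleolar until a block strands it in the cytosol, giving you a gain from almost nothing. Going by yeast, it has to wait for RPL24C to leave first.

The plant evidence is sparse and may not carry over to Medicago, so look for a dark cytosol before inducing. Also check that 10 µg/mL leptomycin B keeps the fusion nuclear. Around day three, compare induced and control meristems without changing the settings. Count a rise in background-corrected cytosolic mean only if it exceeds normal root-to-root variation.

To tie the result to this step, analyze cytosolic 60S gradient fractions by mass spectrometry. Relative to total signal, the RPL24C, NOG1 and BUD20 orthologs should all increase.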